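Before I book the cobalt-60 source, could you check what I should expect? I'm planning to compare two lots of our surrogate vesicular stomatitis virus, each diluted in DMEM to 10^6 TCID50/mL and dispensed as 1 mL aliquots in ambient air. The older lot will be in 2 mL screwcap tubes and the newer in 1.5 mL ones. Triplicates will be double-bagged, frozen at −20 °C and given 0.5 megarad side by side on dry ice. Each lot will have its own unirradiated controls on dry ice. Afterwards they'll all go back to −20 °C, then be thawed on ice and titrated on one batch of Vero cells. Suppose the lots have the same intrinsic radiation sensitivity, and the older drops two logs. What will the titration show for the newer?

Cobalt-60 gamma rays pass readily through small plastic tubes, and in frozen medium they inactivate virus through direct hits and radicals formed close to the particles. So what counts is dose, temperature and medium, and your lots share all three.

The tubes do differ by roughly 0.5 mL of air, and irradiated air makes ozone, so could the older lot be getting some extra killing? That much air weighs about 0.6 mg, against a gram of sample, so it absorbs less than a thousandth as much energy. At 0.5 megarad, I'd estimate a few nanomoles of extra ozone at most. To shift the titre, it would have to reach much of the virus, but nearly all of that is locked inside ice. Any ozone remaining at thawing would meet micromoles of amino acids and other scavengers in the DMEM. I can't see that making a measurable difference.

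The newer lot should also drop two logs against its own controls, to about 10^4 TCID50/mL, within ordinary titration scatter. Go ahead and book with the tubes you have.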